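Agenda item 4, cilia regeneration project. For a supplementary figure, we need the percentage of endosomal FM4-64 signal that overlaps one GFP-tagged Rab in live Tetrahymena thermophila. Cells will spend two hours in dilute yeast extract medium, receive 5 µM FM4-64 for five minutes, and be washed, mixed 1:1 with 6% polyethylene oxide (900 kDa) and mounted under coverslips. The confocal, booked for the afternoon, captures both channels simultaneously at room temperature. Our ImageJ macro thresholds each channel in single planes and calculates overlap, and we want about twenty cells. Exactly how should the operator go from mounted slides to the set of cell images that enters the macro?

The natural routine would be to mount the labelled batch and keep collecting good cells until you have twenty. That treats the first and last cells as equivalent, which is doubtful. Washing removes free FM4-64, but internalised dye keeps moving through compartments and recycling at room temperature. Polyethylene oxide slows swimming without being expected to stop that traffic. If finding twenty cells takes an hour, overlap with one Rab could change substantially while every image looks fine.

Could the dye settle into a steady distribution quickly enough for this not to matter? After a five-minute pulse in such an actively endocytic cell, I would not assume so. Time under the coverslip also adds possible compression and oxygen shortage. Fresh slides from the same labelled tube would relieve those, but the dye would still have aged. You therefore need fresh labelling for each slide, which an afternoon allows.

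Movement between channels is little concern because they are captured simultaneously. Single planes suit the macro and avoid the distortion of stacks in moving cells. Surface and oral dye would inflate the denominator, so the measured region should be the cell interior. So far I have assumed that all the dye inside an intact cell is endosomal. Would the operator notice if it were not? Cell shape and GFP say nothing about where FM4-64 has gone, and the macro recognises only brightness. Only the red image can test that assumption.

Reasoning gives no warning of the particular exception here, which has been observed experimentally in immobilized Tetrahymena, though the evidence is limited. Some cells contain large, apparently multivesicular phagosomes that concentrate FM4-64. Their share tends to grow under the coverslip, most noticeably in polyethylene oxide, for reasons that remain uncertain. Watching a spare labelled slide age would reveal them. Early imaging should reduce their number without guaranteeing their absence, and if they lack the Rab they will pull the percentage down.

Use freshly labelled mounts, imaged about 5–15 minutes after washing, and screen every candidate through its depth in FM4-64. Keep only cells with few or none of these bodies, hiding GFP during that decision so overlap cannot steer it. Send the macro one mid-cell interior from each of about twenty qualifying GFP-positive cells, and state the exclusion rule in the legend.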